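Why would a sample full of virus fail a sensitive PCR? So-called universal primers for influenza subtyping were tested chiefly on bird strains, and often give no product from European pig swabs. Since a different viral gene still amplifies, the primers probably match the pig lineages badly.

A quite different assay counts R-loops, where RNA has invaded a DNA duplex, by how much signal the enzyme RNase H removes. If the displaced DNA strand folds into a G-quadruplex, some loops withstand digestion, probably owing to that fold's stability, and the count falls short.

The chemistry differs, but both tests equate being present with responding to one reagent.

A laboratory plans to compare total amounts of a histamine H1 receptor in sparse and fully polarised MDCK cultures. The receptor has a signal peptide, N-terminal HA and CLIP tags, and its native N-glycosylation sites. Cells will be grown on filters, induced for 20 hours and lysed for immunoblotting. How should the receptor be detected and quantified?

The two conditions may contain different mixtures of the target's forms. A selective reagent would turn that difference in mixture into an apparent difference in amount. The antibody stands where the primers and nuclease stood, and processed receptor is the candidate for escaping it. Whichever culture matured more of its receptor could then seem to contain less.

There are specific grounds for suspicion. With an M3 receptor bearing the same tags, anti-HA can miss the predominant mature, N-glycosylated species on denaturing blots. The cause is unknown, so nothing can be redesigned with the confidence of rematching a primer, and H1 needs its own test.

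Use anti-SNAP/CLIP, accepting anti-HA only if identical lysates give matching patterns with both. Prepare parental and uninduced controls, and a culture kept in about 6 µM tunicamycin throughout induction. Assign bands on the anti-SNAP/CLIP blot, where blocking glycosylation should exchange the slower band for a faster one. For each condition, report background-subtracted mature plus immature signal over the loading signal, together with the mature share.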